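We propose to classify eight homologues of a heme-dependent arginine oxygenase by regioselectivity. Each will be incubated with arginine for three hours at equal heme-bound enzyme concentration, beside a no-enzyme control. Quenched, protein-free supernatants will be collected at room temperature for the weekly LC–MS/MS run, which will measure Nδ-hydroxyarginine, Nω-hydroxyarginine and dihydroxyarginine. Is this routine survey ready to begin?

Review: Unequal heme loading would be the usual objection, but you have matched the heme-bound concentrations. My concern is the interval between making the products and measuring them. Unstable molecules go on reacting in that interval, so the original compound reads low and its descendants read high. Air monitoring has a similar difficulty: drugs caught on untreated filters are partly lost while sampling continues, probably by surface degradation, and later chilling cannot recover them.

Your vulnerable compound is Nδ,Nω-dihydroxyarginine, which can vanish within a week at room temperature. A selective homologue that makes plenty of it could be classed as both unselective and poor at the second oxidation. This is because the product can revert to monohydroxyarginine without enzyme, probably including the Nω isomer. Your control never contains it and so cannot reveal this.

Please analyze each reaction after a short, fixed delay. Then reinject the same supernatants after hours, a day and a week, correcting with an internal standard and following each isomer separately. Before classifying any homologue, identify which species gain as dihydroxyarginine declines, and require independent evidence before crediting those to the enzyme.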